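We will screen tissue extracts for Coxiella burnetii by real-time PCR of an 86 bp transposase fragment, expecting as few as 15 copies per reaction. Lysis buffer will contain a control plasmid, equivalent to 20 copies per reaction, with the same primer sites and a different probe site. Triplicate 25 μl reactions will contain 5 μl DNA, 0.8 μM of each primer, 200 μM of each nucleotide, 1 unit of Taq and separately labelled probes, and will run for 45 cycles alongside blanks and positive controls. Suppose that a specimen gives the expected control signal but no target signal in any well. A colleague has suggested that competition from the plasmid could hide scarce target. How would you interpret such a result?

Competition is possible in principle because the plasmid and target share primers, but it matters only when one template drives the reaction towards plateau before the other becomes detectable. That generally requires a large excess, roughly a hundredfold or more, or a substantial difference in amplification efficiency.

Here, 20 control copies accompany about 15 target copies, a difference of less than half a cycle. Each reaction contains 20 pmol of each primer, about 10¹³ molecules, whereas detection needs roughly 10¹⁰ to 10¹¹ product molecules. Both products should therefore cross threshold while primers, nucleotides and polymerase capacity remain available, and they have separate probes. A large efficiency advantage for the control is unlikely with identical primer sites and a target of only 86 bp. Competition is more likely to run the other way, with abundant target suppressing the control.

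Chance sampling is also negligible at this level. With a mean of 15 copies, the probability of even one given well receiving none is about three in ten million. Because the plasmid enters at lysis, its normal signal also argues against substantial purification loss or inhibition.

Provided that the blanks and positive controls behave, the result is a valid negative and should be reported as C. burnetii DNA not detected. Plasmid competition is not a credible explanation at these copy numbers. The usual limit applies, in that the result cannot exclude amounts below the detection limit or infection in unsampled tissue.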